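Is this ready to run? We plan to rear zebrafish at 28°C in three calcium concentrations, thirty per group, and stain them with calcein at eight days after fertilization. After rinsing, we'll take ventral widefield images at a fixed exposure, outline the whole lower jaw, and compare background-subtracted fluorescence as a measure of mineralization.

Your outline assigns all the dye within it to bone, which would overstate mineralization if another structure there also took up the label. In older zebrafish one does. Calcein stains the dead keratinized caps of breeding tubercles on the lower jaw, and their signal can drop out within a day of shedding and reappear after 7–14 days. Those animals need the tubercles excluded by depth or position.

That error requires tubercles, however, and they form at about four weeks of age. Your eight-day larvae have no caps to stain or shed, so there is nothing of that kind to mask. Go ahead with the whole-jaw outlines, keeping the exposure fixed and subtracting background as you propose.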